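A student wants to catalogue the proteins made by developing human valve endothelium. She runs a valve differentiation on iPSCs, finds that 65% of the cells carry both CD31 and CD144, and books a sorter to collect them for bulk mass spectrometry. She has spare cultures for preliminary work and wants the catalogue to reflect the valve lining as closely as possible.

**Question 1. What would her planned sample measure?**

It would measure a mixture, because vascular endothelium carries both markers and arises even in valve protocols. Abundance is roughly (1 − f)E + fV, where f is the vascular share and E and V are the endocardial and vascular levels. If f were 0.25, a protein nine times richer in vascular cells would read three times too high.

**Question 2. Which cells should she collect?**

She should take LEPR+ CLDN5− cells from the live CD144+ singlets, saving CLDN5+ cells as a vascular comparator. This requires antibodies to extracellular epitopes, fluorescence-minus-one boundaries and a live vascular control that stains for CLDN5. The sort is not widely validated, so her spare cultures should go to a pilot, with qPCR for endocardial TMEM108 and vascular PREX2.

**Question 3. Could the familiar endocardial marker NPR3 replace LEPR?**

No. NPR3 marks chamber endocardium and misses valve endothelium. LEPR retains both, which also means she should call her catalogue endocardial-enriched until she has compared it with primary valve cells.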